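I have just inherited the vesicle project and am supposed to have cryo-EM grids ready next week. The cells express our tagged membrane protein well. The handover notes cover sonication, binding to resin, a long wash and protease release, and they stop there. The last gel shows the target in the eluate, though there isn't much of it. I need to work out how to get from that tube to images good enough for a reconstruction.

Everything left in that tube contributes to the image, including things too small to pick out by eye. The protease will be there, along with whatever proteins and fragments outlasted the wash. That is probably why these eluates can give such weak contrast.

My instinct is to concentrate and freeze, but then I would also enrich every contaminant above the filter's cutoff. A sizing column sounds useless when vesicles just run in the void. Yet that is the separation I need, since smaller material enters the beads and arrives later. Much better contrast and distribution would be worth some sample.

So I will load 0.5 ml of concentrated, briefly spun eluate onto a cold Superose 6 Increase 10/300, take the void near 8.5–9 ml, reduce it to about 30 µl and plunge immediately. I don't know what losses to expect, so I will keep the later fractions.

A huge void peak won't mean I could have skipped this, because vesicles scatter light. With so little evidence available, I will also freeze untreated eluate, match vesicle concentration and ice thickness, and let the micrographs decide.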